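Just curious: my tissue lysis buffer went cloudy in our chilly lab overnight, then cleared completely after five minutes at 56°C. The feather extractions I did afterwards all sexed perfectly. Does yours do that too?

I don't have a bottle of my own, but yes, that's completely normal for tissue lysis buffers. Many contain SDS, a detergent that comes out of solution when the room gets cool, giving anything from a faint haze to white flakes. Warming dissolves it again without harm, and kit handbooks commonly recommend just what you did. Your sexing results show that it worked, so there's nothing to repeat or replace.

The only thing to avoid is pipetting it while it's cloudy, because you can take too much or too little detergent and change the strength of what's left. Warm it until clear, swirl gently so it doesn't foam, and check the bottom for crystals. A cupboard away from windows and outside walls may save you the five minutes on cold mornings.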